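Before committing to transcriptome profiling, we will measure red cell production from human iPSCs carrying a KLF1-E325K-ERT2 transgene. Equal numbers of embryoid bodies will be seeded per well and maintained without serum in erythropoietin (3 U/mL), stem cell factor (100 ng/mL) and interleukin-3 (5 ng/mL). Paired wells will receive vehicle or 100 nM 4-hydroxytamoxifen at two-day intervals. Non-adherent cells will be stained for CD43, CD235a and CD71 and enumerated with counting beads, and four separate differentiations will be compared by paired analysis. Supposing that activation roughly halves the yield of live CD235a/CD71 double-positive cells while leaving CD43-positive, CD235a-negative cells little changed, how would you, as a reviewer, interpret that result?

I picture a progenitor leaving an embryoid body and meeting 4-hydroxytamoxifen. The drug crosses its membrane within minutes, and over the next few hours the fusion protein is released from its chaperones and accumulates in the nucleus. The ligand should last well enough between two-day feeds to keep the protein active. Harvesting and staining are too brief to reverse days of differentiation, so the cell is counted in the state that the treatment produced.

Could the inducer itself hold this cell back? Without serum, more of it may be free, and it can occupy native oestrogen receptors. However, nonspecific toxicity generally needs micromolar concentrations, roughly ten or more times this dose, and the cell is relying on abundant erythropoietin and stem cell factor for survival and growth. The drug would have to remove half the erythroid output while sparing neighbouring blood cells. I think that unlikely at 100 nM. Treating the parental line would be a cheap confirmation, but my reading would not wait on it.

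I also wonder whether the cell might survive but slip out of the gate, since KLF1 regulates erythroid surface proteins. If it lost CD235a, it would swell the CD43-positive, CD235a-negative population, which has barely changed. If it lost only CD71, it would be visible on the existing plots. Because the beads give absolute numbers, expansion of another lineage cannot explain the fall either.

As a reviewer, I would accept that activating KLF1-E325K-ERT2 roughly halves erythroid output, with little effect on the other blood cells measured. The counts do not distinguish reduced commitment, proliferation or survival, and attributing the effect specifically to the substitution would take a wild-type KLF1-ERT2 comparison. The result justifies profiling, preferably on sorted, stage-matched erythroid cells so that the altered cell mixture does not dominate the transcriptome.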